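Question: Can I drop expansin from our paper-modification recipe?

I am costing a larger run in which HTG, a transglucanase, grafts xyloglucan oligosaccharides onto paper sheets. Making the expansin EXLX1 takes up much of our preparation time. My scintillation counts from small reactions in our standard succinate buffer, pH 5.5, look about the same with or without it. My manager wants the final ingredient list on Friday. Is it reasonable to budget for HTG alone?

Best answer: Repeat the comparison at pH 4.5, 5.5, 6.0 and 6.8 before cutting anything, using triplicates with and without EXLX1. Your buffer sits at HTG's optimum, where expansin's contribution can vanish. Expect the most stimulation around 4.5 and some at 6–6.8, although the evidence is slim and your preparations may differ.

Subtract inactivated-enzyme blanks, then calculate both the ratio and the difference of rates at each pH. For costing, compare the best absolute rate with expansin against HTG alone at 5.5, since multiplying a weak baseline may still give less product.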